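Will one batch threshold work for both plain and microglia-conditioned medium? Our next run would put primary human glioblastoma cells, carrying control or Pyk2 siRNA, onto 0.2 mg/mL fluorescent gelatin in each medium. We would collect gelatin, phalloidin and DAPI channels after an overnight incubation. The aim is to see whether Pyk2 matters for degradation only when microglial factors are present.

Dark pixels arise when cells digest gelatin, but also when they haul it aside. In some primary human glioblastoma lines, Pyk2 siRNA causes such tearing in unstimulated cells. It can look milder in microglia-conditioned medium, where knockdown still cuts measured degradation roughly tenfold or more. Tears could therefore hide an inhibition in your plain medium and mimic medium dependence.

Check each group's raw gelatin against actin for hard-edged gaps with bright folds, and check that cell-free coating is intact. If cells are tearing it, mask the damage blind in a few fields per group. Compare masked and unmasked dark area per nucleus at one threshold, counting nuclei in the matching regions. Log torn area and excluded cells, as masking can bias the sample.

**Comment:** Does anyone know why the knockdown makes them do that?

**Reply:** The cause isn't settled. They probably pull harder or fail to let go, though an off-target siRNA effect is possible. Either way, a tear is no measure of digestion. Keep the usual score if both versions agree, report both if they don't, and draw no degradation conclusion wherever the two kinds of gap can't be separated.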